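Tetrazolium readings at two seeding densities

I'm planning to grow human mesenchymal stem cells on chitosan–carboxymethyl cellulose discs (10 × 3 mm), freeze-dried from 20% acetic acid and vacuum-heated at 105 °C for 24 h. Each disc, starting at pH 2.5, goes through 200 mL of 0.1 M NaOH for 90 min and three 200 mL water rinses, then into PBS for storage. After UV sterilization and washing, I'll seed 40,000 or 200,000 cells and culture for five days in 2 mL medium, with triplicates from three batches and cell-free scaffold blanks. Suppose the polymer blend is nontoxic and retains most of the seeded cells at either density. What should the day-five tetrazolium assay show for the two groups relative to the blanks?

A tetrazolium assay measures coloured formazan produced by reduction, mainly by metabolically active cells. Without living cells, seeded discs should read the same as the blanks. The polysaccharides may reduce a little dye or scatter light, but identically treated blanks capture that. The charged scaffold can also retain dye, although it would have to trap nearly all the formazan to hide these cell numbers. Partial loss is more likely and should affect both groups. With MTT, the discs need thorough extraction before the liquid is read.

Residual acid could kill cells even on a nontoxic polymer. However, a disc occupies about 0.24 mL, so even filled with 20% acetic acid it would hold only about 0.8 mmol, against 20 mmol of NaOH. Ninety minutes is reasonable for penetrating a porous 3 mm disc, and three large rinses, PBS storage and further washing should leave too little alkali to overcome the medium's buffering.

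Crowding could narrow the difference between groups. The denser discs will have less room to grow, use nutrients faster and receive dye less evenly. Erasing the gap would require the sparse cultures to gain more than two doublings on the dense ones in five days, which is unlikely for these cells on this material.

Both groups should therefore read above the blanks, with the 200,000-cell discs clearly higher. The blank-subtracted ratio will probably be below the seeded fivefold, roughly two- to fourfold. That would show viable, metabolically active cells at day five, although a single time point would not establish proliferation.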